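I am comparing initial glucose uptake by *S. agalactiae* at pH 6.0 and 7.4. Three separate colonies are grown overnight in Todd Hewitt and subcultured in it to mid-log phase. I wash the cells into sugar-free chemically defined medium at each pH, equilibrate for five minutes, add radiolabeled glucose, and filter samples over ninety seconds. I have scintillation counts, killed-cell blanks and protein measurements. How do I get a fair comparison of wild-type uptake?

Fit the initial, straight portion of each uptake curve, because later points increasingly reflect metabolism and loss of labeled products. Use counts with the killed-cell blank subtracted, corrected for counting efficiency. Divide the slope in dpm per minute by the specific activity in dpm per nmol, then by the milligrams of protein filtered. This gives nmol per minute per mg.

Your cell preparation can stay as it is. Defined medium becomes a concern for this species when cells multiply in it, as during one to three overnight cultures, because mutants of the fatty acid synthesis repressor FabT can then outgrow the wild type. Your cells did all their growing in Todd Hewitt and spent only minutes in defined medium. That leaves no time for enrichment, so this assay gives you no reason to sequence *fabT*.

Calculate the ratio of the two pH rates within each culture, and report all three ratios with their geometric mean. Count the independent cultures as your replicates, and interpret the result as wild-type uptake.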